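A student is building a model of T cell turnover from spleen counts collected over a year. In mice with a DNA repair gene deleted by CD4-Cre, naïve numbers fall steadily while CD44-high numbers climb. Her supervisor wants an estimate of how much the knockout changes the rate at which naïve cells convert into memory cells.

1. Why is the usual fit to total counts unsafe?

It treats every cell as mutant, although rare undeleted cells may have expanded into the CD44-high pool as mutants disappeared.

2. What must she measure before fitting?

She needs genomic PCR for floxed and deleted alleles in sorted naïve and CD44-high subsets of both CD4 and CD8 cells, at early and late ages, even where frequencies appear normal.

3. What follows if the CD44-high cells are undeleted?

She must model them separately. Their rise reflects mutants failing to persist or compete, and supplies no mutant conversion rate.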